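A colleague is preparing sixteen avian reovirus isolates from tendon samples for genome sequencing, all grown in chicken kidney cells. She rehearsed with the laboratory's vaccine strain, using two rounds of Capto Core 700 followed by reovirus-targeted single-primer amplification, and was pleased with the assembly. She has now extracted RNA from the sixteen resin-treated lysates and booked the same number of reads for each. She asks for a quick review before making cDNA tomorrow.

She should hold off on cDNA until she has removed the host rRNA. Her rehearsal is misleading, because a culture-adapted strain can sequence well under conditions that leave field isolates around 1–5% viral. Each extract needs hybridization with DNA probes targeting chicken 18S, 28S and mitochondrial RNAs, followed by RNase H digestion, DNase I treatment and bead cleanup. This belongs in her standard protocol, as it usually pushes viral reads past half. The gain is variable and not widely tested, so she should base her booking on pilot reads from the tendon isolates.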